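When you adapt a mammalian stem cell derivation protocol to another species, the feeder cells can decide whether you get colonies. This is the case for stage X chicken blastoderm cells grown in FGF2 with WNT inhibitors. On primary mouse embryonic fibroblasts (MEFs), most cells differentiate and only about one embryo in ten gives stem-like colonies. On the STO mouse fibroblast line, most or all embryos do. If you treat mouse feeders as interchangeable and adjust only the inhibitors, you can lose most of your embryos, since even two WNT inhibitors together do not rescue cultures on MEFs.

The gap arises because of the feeder, but what makes STO better is unknown. MEFs may be inherently unsuited to these cultures, or the weakness may lie in particular MEF preparations.

Derive on STO. Inactivate the feeders with 10 µg/mL mitomycin C for two hours, freeze them, and thaw them onto 0.1% gelatin the day before use. Seed each dissociated area pellucida into its own well of a 24-well plate, in avian knockout serum replacement (KOSR) medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Do not raise FGF2 to 10 or 20 ng/mL, which makes the cells passage less well. Expect colonies from nearly every embryo, but only short-term maintenance: after about six passages, growth slows and the cells begin to differentiate. Other media, such as Buffalo rat liver-conditioned medium, can support long-term chicken cultures on STO.

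To check your own MEFs, pool cells from spare embryos and seed one embryo's worth per well on STO and on those MEFs, in the inhibitor medium at the same live feeder density. Score stem-like colonies after two to three days. If STO clearly wins, the advantage holds in your hands. If both work well, your MEFs are adequate for derivation. If both fail, examine the feeder preparation, medium, embryos and handling.

The STO advantage applies to the derivation step, with Rugao yellow chicken embryos in this medium. Don't assume that it carries over to other breeds, species or media; run the same check there first.

Much of the usual approach still works. STO needs only routine feeder preparation. FGF2 with a single WNT inhibitor, as in the mouse protocol, gives colonies from about three quarters of embryos on STO, but check their passaging and pluripotency before relying on them.

When you need short-term cultures and every chicken embryo counts, start on STO with both inhibitors and 4 ng/mL FGF2, and commit valuable embryos to MEFs only after your batch has matched working STO feeders.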